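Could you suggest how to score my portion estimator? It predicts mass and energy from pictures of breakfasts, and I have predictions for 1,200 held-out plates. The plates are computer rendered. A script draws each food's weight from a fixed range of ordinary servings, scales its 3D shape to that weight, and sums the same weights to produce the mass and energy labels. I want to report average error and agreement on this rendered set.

Labels summed from ingredients can mislead when a weight is recorded wrongly, so that the record describes kilograms of food while the picture shows a normal helping. A few such entries can dominate the agreement limits. In your set, a single bounded number generates both the pictured portion and its label. There is no recording step at which they could part company, so score once against the labels you have.

For mass and energy separately, calculate d as prediction minus label for all 1,200 plates. Report mean(|d|) as the mean absolute error, and divide it by the mean label and multiply by 100 for percentage error. Give mean(d) as the bias and mean(d) ± 1.96 × SD(d) as the Bland–Altman limits.

Plot d against the average of prediction and label to see whether error grows with portion size. Keep the badly predicted plates in the analysis, since those misses belong to the estimator. State that the figures describe rendered breakfasts, because performance on real photographs needs its own test.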